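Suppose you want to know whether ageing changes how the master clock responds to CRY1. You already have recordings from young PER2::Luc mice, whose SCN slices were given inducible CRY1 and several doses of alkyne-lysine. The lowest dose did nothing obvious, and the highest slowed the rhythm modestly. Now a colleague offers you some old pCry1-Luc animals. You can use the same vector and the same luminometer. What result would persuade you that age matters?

Many of you will say a bigger response. But you should predict a bigger response even if age does nothing.

Look at what glows. In your young animals, luciferase is attached to PER2, a protein that CRY1 binds. In the old ones, a promoter drives luciferase and PER2 is untouched. The fusion line seems to respond less to extra CRY1, although the two lines keep similar time when left alone.

So build your expectation this way. Take each lengthening between 1 and 10 mM and add 0.7 to 1 hour. At the top, that can roughly double the effect. At the bottom, your ineffective dose now works. You could easily have published both as signs of ageing!

I would not subtract that allowance and call the remainder age, because it is only a rough guide, and we don't know that the fusion causes the gap. Run young slices from both lines with one virus batch to measure it. Then test age within pCry1-Luc alone, and keep that lowest dose in the experiment.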